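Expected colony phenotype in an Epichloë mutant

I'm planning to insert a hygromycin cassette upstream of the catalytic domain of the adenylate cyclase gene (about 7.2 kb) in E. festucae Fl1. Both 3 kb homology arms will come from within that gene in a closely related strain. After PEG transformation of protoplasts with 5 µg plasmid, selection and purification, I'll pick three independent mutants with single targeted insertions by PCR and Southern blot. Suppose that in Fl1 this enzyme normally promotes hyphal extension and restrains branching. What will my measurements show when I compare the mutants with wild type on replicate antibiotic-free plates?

A double crossover between the two homology arms and the chromosome places the hygromycin cassette inside the adenylate cyclase gene. Because it interrupts the coding sequence upstream of the catalytic domain, it should abolish production of active enzyme. The fungus is haploid, so a purified transformant has no second allele to compensate.

Could integration disturb neighbouring genes and cause a misleading phenotype? Both arms lie within the 7.2 kb gene, so the crossovers occur there too, and arms from a close relative should introduce at most minor sequence differences into a gene that is already disrupted. Your PCR and Southern blot will screen out extra copies and gross local rearrangements. An undetected accident would then have to produce the same phenotype in three independent mutants, which is very unlikely.

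Given the role you propose, all three mutants should extend more slowly than wild type, giving a shallower slope of colony radius against time and smaller colonies at any given age. Under the microscope, their hyphae should have more branches per unit length, with shorter distances between branch points, so the colonies will look compact and dense. The size of these differences has to be measured, but their direction should agree across the mutants and replicate plates, and you can reasonably attribute them to loss of adenylate cyclase.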